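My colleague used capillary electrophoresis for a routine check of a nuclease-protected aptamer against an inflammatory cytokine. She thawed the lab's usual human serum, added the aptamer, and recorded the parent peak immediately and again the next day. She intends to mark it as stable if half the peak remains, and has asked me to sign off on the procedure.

I cannot sign yet, because another serum could reverse her conclusion. Such half-lives can span more than an order of magnitude between human sera, whatever instrument reads them. She should use three or more separate sera with their nucleases active, taking samples from the first minutes through 24 hours. A clinically validated aptamer with comparable chemistry and PEG status belongs beside hers throughout. Within each serum, she should divide her half-life by its half-life. Equalling it in the harshest serum, while lasting long enough elsewhere, is reasonable though provisional support for going ahead.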